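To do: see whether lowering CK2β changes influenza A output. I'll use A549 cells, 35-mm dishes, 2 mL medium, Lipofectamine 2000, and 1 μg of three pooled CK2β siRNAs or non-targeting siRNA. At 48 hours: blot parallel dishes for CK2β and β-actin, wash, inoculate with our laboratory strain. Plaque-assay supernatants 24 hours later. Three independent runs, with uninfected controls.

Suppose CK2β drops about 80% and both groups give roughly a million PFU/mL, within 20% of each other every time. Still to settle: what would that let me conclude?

The blot would show that CK2β was substantially depleted at the time of inoculation. siRNA knockdown generally lasts several days, so it should cover the following 24 hours. Both groups receive the same lipid and amount of RNA, so general effects of transfection are shared. A million PFU/mL indicates productive infection, and differences within 20% are ordinary plaque-assay scatter. A severalfold change in this endpoint should have shown up across three runs.

Could the remaining 20% of CK2β be enough for the virus? It could, and that would matter if I wanted to call the protein dispensable. My question is whether lowering it changes output, though, and a fivefold reduction is a fair test of that.

I could conclude that reducing CK2β by about 80% has no appreciable effect on the 24-hour infectious yield of this influenza A strain in A549 cells at the inoculum used.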